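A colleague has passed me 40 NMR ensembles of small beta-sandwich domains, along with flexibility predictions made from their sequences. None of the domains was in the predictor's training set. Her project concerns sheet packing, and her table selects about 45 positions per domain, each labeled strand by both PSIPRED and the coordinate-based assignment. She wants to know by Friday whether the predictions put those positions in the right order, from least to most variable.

My instinct is to correlate predictions with local RMSD. Is there any reason not to? That misleads when the scored residues mix loops with helices or strands. Loops usually vary more, so a program can look skillful just by recognizing them. With such a mixture, I would require it to beat a rule ranking predicted coil over strand over helix.

Her table contains only strand positions, and prediction and observation agree on that. There is no contrast between classes to exploit. The rule would tie every position and have no defined correlation. The straightforward analysis answers her question, so I will do it.

1. I will fit the models in sliding ten-residue windows along each intact chain and average every residue's RMSD over the windows that include it. Then I will extract her positions.

2. I will confirm that larger predictions mean greater flexibility, converting any order parameters to 1−S².

3. Within each domain, I will rank predictions and RMSDs, average tied ranks, and take the Pearson correlation of those ranks. That gives one Spearman value per domain. Pooling would mix in differences between structure calculations.

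4. I will report the median and interquartile range, with a Wilcoxon signed-rank test against zero. If some domains are close relatives, I will keep one representative of each group.

5. I will plot strongly negative cases and look for disulfides or bound cofactors. I will also flag nearly flat RMSD profiles, whose ranks may be mostly noise.

If the correlations are reliably positive, I can tell her that the predictor has some ability to order variability among these strand positions, with the median showing how much. I will not extend that to whole chains. Nor will I claim to have validated the size or speed of motions, since poorly restrained residues also spread out. She would need measurements such as relaxation for that.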